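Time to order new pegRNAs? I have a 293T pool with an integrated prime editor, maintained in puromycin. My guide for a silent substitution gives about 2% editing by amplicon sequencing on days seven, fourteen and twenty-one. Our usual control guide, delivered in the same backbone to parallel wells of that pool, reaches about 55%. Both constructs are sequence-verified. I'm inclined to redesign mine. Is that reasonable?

Yes, redesign it. Guides get blamed unfairly when an integrated editor is poorly expressed, which is a particular risk with the CMV promoter. That would hold back your control too, and its 55% shows that these cells have plenty of working editor. Order a small panel with different primer binding site and reverse transcription template lengths, plus another spacer if a suitable PAM is nearby. Deliver them alongside your existing guide and the control, harvest everything on the same day, and keep whichever gives the most correct edits with few indels.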